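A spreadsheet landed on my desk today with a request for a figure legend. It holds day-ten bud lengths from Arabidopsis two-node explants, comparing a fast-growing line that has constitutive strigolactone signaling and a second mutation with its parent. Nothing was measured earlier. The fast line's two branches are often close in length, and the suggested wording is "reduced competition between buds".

I can't write that yet. Similar lengths could also mean that one branch dominated, stopped, and was caught up by the bud it had suppressed. A fast line can manage all that within ten days, often enough to shift its average.

I'll call the result ambiguous and repeat with daily measurements, tracing each explant's top length against its bottom length. Then I'll compare how often each genotype runs diagonally, stays on an axis, or leaves an axis sharply for the diagonal. Only more diagonal runs, meaning simultaneous growth, would justify that legend.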